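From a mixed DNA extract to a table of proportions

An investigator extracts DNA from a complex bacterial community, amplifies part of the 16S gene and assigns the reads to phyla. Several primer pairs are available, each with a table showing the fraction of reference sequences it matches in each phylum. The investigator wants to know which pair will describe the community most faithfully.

Reads are a sample of the molecules present after PCR. If taxon i starts with a share pᵢ of gene copies and is amplified aᵢ-fold, its expected read share is

rᵢ = pᵢaᵢ / Σ(pⱼaⱼ).

Dividing by pᵢ gives its bias:

rᵢ/pᵢ = aᵢ / Σ(pⱼaⱼ).

The denominator is the mean amplification in that particular tube, which no coverage table contains. A poorly covered phylum therefore gains share whenever it beats that mean. Permissive annealing, worse-matched competitors or local lineages unlike the references could each allow this, although mismatches near the 3′ end can still cause real losses.

Finding even the direction of bias thus requires a separate estimate of pᵢ. Obtain it by dividing taxon-specific qPCR copies by total bacterial copies in the very extracts sequenced with each pair. Compute rᵢ/pᵢ for dominant and flagged taxa, and favour pairs that stay near 1, judging gains and losses alike against replicate spread. Verify major conflicts with a mock community, since qPCR also uses primers.

Finally, set both weighted scores and unweighted mismatch counts beside the results. The counts may agree better, but support for that is slight.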